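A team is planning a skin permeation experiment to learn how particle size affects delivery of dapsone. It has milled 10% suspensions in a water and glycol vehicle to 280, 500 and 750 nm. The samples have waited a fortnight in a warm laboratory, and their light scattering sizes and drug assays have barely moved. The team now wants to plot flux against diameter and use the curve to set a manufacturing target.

Ordinarily the measured diameters would go straight onto the axis, yet they may misdescribe the doses. Solubility rises as radius falls, so fine particles feed larger crystals, faster in warmth. Scattered needles then escape the diluted sizing sample, while assay still counts them. It follows that the 280 nm dose may be the most altered, distorting the curve. Before dosing, inspect each redispersed suspension undiluted on a wet slide at 200× and 500×. Exclude those with needles over 2 µm. Until then, claim only that mean size changed little and crystal growth was not assessed.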